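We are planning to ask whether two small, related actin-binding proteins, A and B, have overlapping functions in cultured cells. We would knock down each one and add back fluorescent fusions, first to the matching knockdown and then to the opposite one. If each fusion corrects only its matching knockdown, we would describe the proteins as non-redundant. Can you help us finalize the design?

Add an untagged, knockdown-resistant version of each protein. A bulky fusion can restore its own protein's function yet fail at a paralog's job that the untagged form performs, so your design could overlook real overlap.

Test tagged and untagged forms side by side, with control and unrescued cells, and compare their abundance using antibodies against the proteins themselves. Decide each direction and readout separately. Claim that A cannot replace B only when B rescues and adequately expressed, self-rescuing, untagged A does not. Without that test, restrict your conclusion to the fusions.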